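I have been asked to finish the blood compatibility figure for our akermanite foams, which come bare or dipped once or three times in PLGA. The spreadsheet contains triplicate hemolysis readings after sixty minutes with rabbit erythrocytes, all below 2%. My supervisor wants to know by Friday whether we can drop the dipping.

I can't decide from sixty minutes. Akermanite keeps reacting with the medium, and these foams could diverge widely overnight. I'll run separate, equally loaded triplicates at 37 °C for 1 and 24 hours. Because cells also deteriorate unaided, each time gets its own saline control, water-lysed control and cell-free foam blanks. From blank-corrected supernatant absorbances, I'll calculate percent lysis as 100 × (sample − saline)/(water − saline). Both times go in the figure, but the later one tells me whether dipping helps. Until then, my caption says "no hemolysis was detected at one hour."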